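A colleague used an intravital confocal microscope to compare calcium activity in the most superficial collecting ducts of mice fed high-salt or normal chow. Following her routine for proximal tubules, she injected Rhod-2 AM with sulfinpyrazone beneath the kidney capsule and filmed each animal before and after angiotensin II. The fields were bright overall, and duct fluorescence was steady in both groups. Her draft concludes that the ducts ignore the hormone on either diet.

This conclusion needs new recordings. Subcapsular delivery leaves collecting ducts nearly unstained despite sulfinpyrazone, whichever microscope views them, so these traces may be only background. She should infuse the dye through a micropuncture pipette into distal tubules or nearby interstitium, wait about 30 minutes, and verify that flowing ducts have brighter cytoplasm than uninjected ones. Local ATP should confirm responsiveness at the end. Properly loaded cells can spontaneously brighten about threefold, so any hormone effect must be judged against an equally long baseline and vehicle controls on each diet.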